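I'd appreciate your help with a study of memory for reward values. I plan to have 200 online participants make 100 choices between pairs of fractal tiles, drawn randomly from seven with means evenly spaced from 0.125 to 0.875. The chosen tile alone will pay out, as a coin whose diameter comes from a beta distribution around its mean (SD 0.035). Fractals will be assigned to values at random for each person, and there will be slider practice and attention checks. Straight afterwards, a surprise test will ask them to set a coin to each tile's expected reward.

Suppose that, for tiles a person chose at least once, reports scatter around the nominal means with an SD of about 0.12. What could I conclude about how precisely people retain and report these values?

Scoring reproduction error against a target comes from tasks in which people are shown the exact target. It relies on the scored value matching what was experienced. Here the nominal mean is never shown, and each person sees only noisy samples from the tiles they choose, so the size of that mismatch matters.

Each tile is offered about 29 times. Good tiles will be chosen perhaps 20 times or more, and the worst only a few. The experienced average departs from the nominal mean with an SD of 0.035 divided by the square root of the number of choices, giving about 0.008 for 20 choices and 0.035 for one. Even in that worst case, reward noise contributes a variance of 0.0012 out of the observed 0.0144. Removing it lowers the SD from 0.12 only to about 0.115. Reward noise would have to be roughly twice as large, with nearly every tile sampled once, to change the reading appreciably.

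The method also relies on the response being a usable readout. Perceiving a diameter and setting a slider both add error, but with practice this is plausibly a few hundredths of the scale. A rough allowance of 0.05 would still leave about 0.11. In any case, that error is part of retaining and reporting a value, which is the quantity being asked about.

The result can therefore be taken at face value. Immediately after learning, people report the values of tiles they have sampled with a typical error of about 0.12, roughly one step between neighbouring tiles and over three times the noise in a single reward. Almost all of that error arises in learning, remembering and reporting, with very little due to the rewards drawn. It is an average across people and tiles, including any systematic bias, and rarely chosen tiles may well be less precise than frequently chosen ones.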